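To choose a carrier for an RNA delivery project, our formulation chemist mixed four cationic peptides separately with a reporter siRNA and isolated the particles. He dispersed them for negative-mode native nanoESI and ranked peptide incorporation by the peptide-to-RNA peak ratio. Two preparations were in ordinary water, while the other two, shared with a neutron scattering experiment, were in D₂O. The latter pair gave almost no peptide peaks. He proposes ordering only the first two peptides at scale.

This ranking could discard the best carrier merely because of the water it was sprayed from. In negative mode, D₂O can remove nearly all of a peptide's or protein's signal, seemingly by distributing it across sodium adducts. RNA is comparatively unaffected, like neutral polysaccharides and extremely acidic proteins, so the ratio collapses without any change in composition.

Hold the order and prepare all four formulations in both solvents. Match concentrations and emitter openings, take replicate spectra, and switch polarity on each emitter without retuning. For every peptide, calculate its best peak's signal-to-noise in H₂O over that in D₂O. Suppression is indicated when this quotient is much higher for negative ions and sodium adduction has increased.

The scattering samples may yield some peptide signal with approximately 1 µm emitters, ammonium acetate or in-source activation, though the last can strip peptide from RNA.

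Base the purchase on an independent composition measurement, such as quantitative NMR of fully dissolved particles. Recovery is incomplete, and even H₂O peak ratios can mislead because peptide may obscure RNA.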